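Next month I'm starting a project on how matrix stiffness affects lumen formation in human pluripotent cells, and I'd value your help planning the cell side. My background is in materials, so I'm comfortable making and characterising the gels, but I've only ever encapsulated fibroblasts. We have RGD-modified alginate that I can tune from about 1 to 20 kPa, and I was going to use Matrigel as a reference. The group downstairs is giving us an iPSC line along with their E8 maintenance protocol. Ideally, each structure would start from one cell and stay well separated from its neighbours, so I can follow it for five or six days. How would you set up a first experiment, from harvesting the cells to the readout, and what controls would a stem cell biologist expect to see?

Start with about 1, 5 and 20 kPa alginate at constant RGD density, plus Matrigel, using three gels each. The big difference from fibroblasts is that single iPSCs mostly die without a ROCK inhibitor, so include 10 µM Y-27632 in the harvest medium, gel mix and culture medium. E8 lacks albumin, and sparse cells in Matrigel can still die without it, so also add 1% (w/v) serum albumin to every gel mix and its medium for the first 24 hours, or replace both supplements with 10% CloneR. Albumin's benefit varies between labs and may not extend to alginate, so pilot both gels with and without it.

Practise passaging first. Harvest at about 70% confluence with Accutase for five to seven minutes, strain, and check for over 90% viability. Pilot 50,000, 200,000 and a million cells/mL in gels about 0.5 mm thick, then use the sparsest that grows. Keep calcium exposure brief and change E8 daily.

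ROCK inhibition also alters stiffness sensing and lumen formation, so compare withdrawal at 24 and 72 hours with continuous treatment, then use the shortest workable exposure throughout. If survival stays poor, try the CEPT cocktail or small preformed clusters, sacrificing single-cell origin.

Record single-cell positions on day 0 and revisit daily, avoiding cells near the glass. Score survival separately from lumen frequency and size. Fix in calcium-containing buffer without phosphate, and stain for podocalyxin or ezrin, ZO-1, F-actin and nuclei. Matrigel should give lumens within two to three days.

Expect requests for OCT4 and NANOG staining, a normal karyotype, mycoplasma testing, RGD-free alginate, three independent experiments and eventually a second line. Measure stress relaxation too, since slowly relaxing alginate can suppress lumens even when soft.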